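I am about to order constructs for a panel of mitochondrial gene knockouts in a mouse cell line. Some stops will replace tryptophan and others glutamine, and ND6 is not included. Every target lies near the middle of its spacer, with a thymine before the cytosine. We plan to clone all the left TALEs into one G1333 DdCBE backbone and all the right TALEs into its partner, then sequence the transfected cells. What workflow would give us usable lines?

Choose backbones separately for each target. A fixed left and right assignment will put some editors in the unfavourable orientation, because the placement of the halves affects which strand gets deaminated.

Sort your panel into two groups. Tryptophan sites have heavy-strand cytosines, so their light-strand TALEs get G1333-C and their heavy-strand TALEs get G1333-N. Glutamine sites have light-strand cytosines and need the reverse. In each case, the C-terminal half is carried by the TALE recognizing the strand across from the target.

Treat this as a strong default with a narrow evidence base, and compare each design with its reciprocal in sorted cells at one week. Don't assume it applies to G1397, zinc fingers or targets at a spacer's edge.

Next, read the whole mitochondrial genome, since your most active editors may be the least precise. Where average off-target conversion is well above that of untreated cells, turn expression down. Either a hammerhead ribozyme just before the polyadenylation signal or T2A coupling usually gets close to background, and you can use both. Check how much knockout editing remains.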